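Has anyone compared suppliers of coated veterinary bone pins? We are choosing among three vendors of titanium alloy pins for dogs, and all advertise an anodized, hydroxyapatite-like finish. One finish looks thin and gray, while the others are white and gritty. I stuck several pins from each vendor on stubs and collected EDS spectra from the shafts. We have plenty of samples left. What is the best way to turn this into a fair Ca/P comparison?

Your numbers come from X-rays generated within the beam's reach, about 1–1.5 µm into dense apatite at 12 kV and further into porous material. Anodized finishes often have rough calcium phosphate over a titania-rich base, so a thin one gives you a blend of both. On thick ones, surface deposits or absorption of phosphorus X-rays may skew the reading, although those explanations are untested. Ca/P from an intact surface can end up around 0.5 higher than from a section, or much closer to it, so you could favor the wrong vendor.

The fairer comparison uses the outer 2 µm of a polished cross-section.

First get thin-film diffraction patterns from all three products, and eliminate nobody on your present spectra. Then cut pins straight across, set them in conductive resin, grind them, and polish with diamond and then colloidal silica. Inspect the rims to measure the layers and see that the outside survived.

Working at 12 kV and 5,000–10,000×, draw at least three radial line scans per vendor from alloy to resin, ideally on separate pins. Take about three points per micrometer on thick finishes and ten on thin ones. The outer layer begins where titanium declines and calcium and phosphorus flatten out, and it ends where both fall into the mount.

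Average the last 2 µm before that end, ignoring pores and resin. Use less if you would otherwise include the base layer. For a finish around 1 µm thick, use 0.5 µm and accept some mixing. For each scan, Ca/P = mean Ca atomic percent ÷ mean P atomic percent. Give each vendor a mean and spread, counting scans rather than overlapping points, and compare with 1.67.

Section values seem to match diffraction better, but the evidence is modest, so see whether yours do. Mixed phases can mimic 1.67, and carbonate, which infrared spectroscopy detects, can raise the ratio. List your original readings alongside, since wet polishing can wash out soluble calcium salts.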